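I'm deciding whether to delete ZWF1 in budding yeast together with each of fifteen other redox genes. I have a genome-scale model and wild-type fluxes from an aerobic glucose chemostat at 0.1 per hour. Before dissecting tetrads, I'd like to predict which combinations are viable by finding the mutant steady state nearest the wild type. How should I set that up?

Define "nearest" by metabolite turnover, using MiMBl. Make all fluxes nonnegative by splitting reversible reactions, in your reference too. A metabolite's turnover is then the sum of each producing flux times its coefficient. For each double deletion, minimize the absolute departures from wild-type turnover, summed over intracellular metabolites, within steady-state constraints and bounds. Biomass flux gives predicted viability.

Avoid summing flux differences, whether absolute or squared. Doubling a reaction's coefficients halves its flux, so equivalent models can disagree about which of your strains will live. In turnover, the doubling and halving cancel.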